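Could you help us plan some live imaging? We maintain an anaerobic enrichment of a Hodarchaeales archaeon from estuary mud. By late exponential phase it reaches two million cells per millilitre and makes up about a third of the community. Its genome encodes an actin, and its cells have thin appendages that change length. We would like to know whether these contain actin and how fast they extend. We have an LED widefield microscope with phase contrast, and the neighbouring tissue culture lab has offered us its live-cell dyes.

Your organism is an Asgard archaeon, so its actin is divergent and a dye's reputation in tissue culture tells you little. In Lokiarchaeum ossiferum, SiR-actin and FastAct_X give hardly any signal, whereas their relative, the original FastAct, labels bodies and moving protrusions. Binding affinity may explain this, but uptake has not been excluded. That ranking is qualitative and limited to one species, so treat it as your starting point.

1. Obtain SPY650-FastAct, the version without an X. If you can spare culture, try your neighbours' dyes alongside it under identical conditions.
2. Harvest at the stage you describe, which exceeds the working thresholds of a million target cells per millilitre and 20% abundance. Reserve an unstained portion.
3. Add stock directly to the rest at 1:1,000. Load and seal glass chambers anaerobically. Skip poly-L-lysine, which can slow protrusions and migration.
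4. Allow at least three hours, since shorter mammalian staining times are unvalidated here.
5. Begin near 22 °C under anoxic gas, with 50 ms exposures at 640 nm every 10–30 seconds. Then adjust the dye to the lowest concentration that shows appendages that still move.
6. Film the unstained portion by phase contrast. Align both sets of movies on the cell body, make kymographs along the appendages and calculate speed as length change divided by time.
7. Confirm that unstained cells and the bacteria in the stained sample are dark. Add swinholide A to separate aliquots. Going by Lokiarchaeum, about 50 ng/ml should stop growth of the appendages, and 100–250 ng/ml should weaken fluorescence without erasing it. Cytochalasin B does little in that species, so do not rely on it.

Use fluorescence to say where actin is, and quote extension rates from unstained cells. FastAct may cost you about half the speed, although that estimate is tentative. Your stained-to-unstained ratio will show the effect in your lineage.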